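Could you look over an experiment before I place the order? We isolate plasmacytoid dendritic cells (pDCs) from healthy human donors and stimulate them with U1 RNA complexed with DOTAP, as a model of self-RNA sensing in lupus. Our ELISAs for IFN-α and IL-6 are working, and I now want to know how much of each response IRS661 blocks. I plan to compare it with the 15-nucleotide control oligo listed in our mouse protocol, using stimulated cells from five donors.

The cytokine in each well reflects the RNA, the transfection reagent and whatever the added oligo does itself. A control that stimulates will exaggerate the blockade, and one that inhibits will understate it.

Although described as inactive, the conventional 15-mer can induce IL-6 and IFN-α by itself in mouse pDCs at 1 µM. It can also raise agonist-driven IL-6 while barely changing agonist-driven IFN-α. The evidence comes from one laboratory and does not establish an effect in human cells, so let your own cultures determine whether a control is suitable.

1. Order a scramble of IRS661, a fully phosphorothioated 20-mer with the same base composition. Remove the 5′ inhibitory motif, and avoid creating CpG dinucleotides or guanine runs. Choose one that has already been tested, or screen two.
2. Use both scramble and antagonist at 1 µM. Repeat the validation if you increase the dose, because the backbone itself can inhibit.
3. For each donor, test vehicle, scramble and IRS661 in medium alone, with DOTAP alone and with complexed U1 RNA. The wells without RNA, which your plan lacks, reveal stimulation by the oligo.
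4. Measure both IL-6 and IFN-α in all nine conditions.
5. Accept the scramble only if both cytokines stay at baseline without RNA and match vehicle with RNA. Across donors, the stimulated scramble-to-vehicle ratio should be near one, with uncertainty much smaller than the inhibition you hope to detect. Replace a scramble that stimulates. Titrate down one that inhibits, keeping IRS661 equimolar.
6. Subtract each donor's unstimulated vehicle baseline from the responses, then calculate inhibition as 1 − (IRS661 response / vehicle response).
7. Recalculate with the scramble as the reference. If the estimates disagree, the control is influencing your conclusion, and you should resolve that before reporting a percentage.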